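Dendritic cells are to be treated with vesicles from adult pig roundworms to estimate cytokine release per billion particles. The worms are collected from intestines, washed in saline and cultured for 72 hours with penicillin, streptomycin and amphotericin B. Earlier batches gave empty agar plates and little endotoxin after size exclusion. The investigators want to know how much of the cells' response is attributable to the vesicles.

Dividing cytokine release by particle count assumes that empty plates and low endotoxin exclude bacteria, yet both checks miss mycoplasma. It can withstand this washing and drug mixture, then elute with vesicles. The ratio thus becomes (response to vesicles and mycoplasma)/(worm particles + mycoplasma particles).

Neither bacterial contribution is known, so no correction can be calculated and prevention is necessary. Supplement washes with 10 µg/mL ciprofloxacin and every daily medium change with 5 µg/mL. Assay each harvest specifically for mycoplasma, rejecting positives before pooling. Ciprofloxacin's effects on vesicles remain uncertain, so compare treated and untreated cultures.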